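Can one correction serve for every neuron? When mouse sensory cortex is stimulated by light and whisker touch together, cells well driven by the touch give roughly the sum of their separate responses. Others fall short, for unknown reasons. The average shortfall overstates suppression in the first group and understates it in the second. Any effect confined to one part looks weaker once unaffected parts are counted with it.

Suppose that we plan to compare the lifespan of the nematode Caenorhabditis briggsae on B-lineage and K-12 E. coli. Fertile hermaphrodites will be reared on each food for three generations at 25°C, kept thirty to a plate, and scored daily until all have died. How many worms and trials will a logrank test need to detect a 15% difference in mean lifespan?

The logrank test also combines parts, by summing excess deaths over all ages. Ages at which diet matters correspond to the suppressed neurons, and the remaining ages dilute their contribution. A standard power calculation assumes a constant mortality ratio, so it could recommend too few worms.

There is reason to suspect this here. In the related C. elegans at 25°C, diet mainly changes mortality before about day 10 of adulthood, and logrank can miss a 15% gain. The timing in C. briggsae has to be checked.

Run a pilot before fixing the numbers, and plot daily mortality against age on a log scale. If the lines are parallel, keep logrank. If they separate early and then meet, prespecify the early-weighted generalized Wilcoxon test, and choose the sample size by simulating from the pilot curves. Aim for five or more independent trials, report logrank alongside, and take any bound on the effect from the confidence interval for the difference in mean lifespan.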